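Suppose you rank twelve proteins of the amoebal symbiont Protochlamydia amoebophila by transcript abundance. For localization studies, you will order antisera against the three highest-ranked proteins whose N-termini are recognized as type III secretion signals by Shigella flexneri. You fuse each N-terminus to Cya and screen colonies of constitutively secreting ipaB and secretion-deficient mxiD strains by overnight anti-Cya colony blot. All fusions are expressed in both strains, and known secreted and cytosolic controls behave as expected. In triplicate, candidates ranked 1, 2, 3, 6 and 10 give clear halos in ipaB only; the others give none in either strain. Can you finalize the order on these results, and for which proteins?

Your order could change only if one of the top three positives were false. A colony blot can miss weak secretion, but every negative candidate ranks fourth or lower, so even if all seven were missed substrates, none could displace candidates 1, 2 or 3.

An overnight incubation gives protein many hours to accumulate on the membrane, so lysis of a small fraction of a colony could in principle produce a signal. However, your cytosolic control had the same time to leak and behaved as expected, and seven other expressed fusions gave no halo in ipaB. Background leakage is therefore too small to explain clear halos. A fusion that was itself toxic, or escaped by another route, should also give a signal in mxiD, where each is expressed but none produces a halo. Lysis peculiar to both one fusion and the ipaB strain is conceivable, but nothing here points to it, and agreement across triplicates makes a stray colony or transfer artefact unlikely.

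The long incubation could also let a slowly secreted fusion catch up with a fast one as the signal saturates. That would matter if you were ranking by secretion efficiency, but your ranking comes from transcript abundance and the blot only needs to say yes or no. Likewise, recognition of an N-terminus by Shigella does not establish that Protochlamydia secretes the full-length protein inside amoebae. Your stated criterion is recognition by Shigella, though, and where the native proteins go is what the antisera are meant to investigate.

The risk of having picked the wrong proteins under that criterion is small, and another secretion assay would be unlikely to change the choice. Finalize the order for candidates 1, 2 and 3.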